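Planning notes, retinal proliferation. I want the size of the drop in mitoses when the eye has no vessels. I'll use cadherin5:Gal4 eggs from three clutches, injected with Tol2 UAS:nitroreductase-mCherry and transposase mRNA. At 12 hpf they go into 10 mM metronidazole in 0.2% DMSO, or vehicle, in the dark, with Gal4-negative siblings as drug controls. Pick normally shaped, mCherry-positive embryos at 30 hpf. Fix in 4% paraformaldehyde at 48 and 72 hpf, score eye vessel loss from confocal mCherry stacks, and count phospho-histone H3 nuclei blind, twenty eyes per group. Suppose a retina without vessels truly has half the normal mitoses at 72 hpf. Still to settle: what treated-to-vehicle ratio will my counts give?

The ratio will probably be well above 0.5, and may be close to 1. Its exact value can't be predicted from this design.

Injected Tol2 constructs are mosaic, so only some endothelial cells will carry nitroreductase. Activated metronidazole kills essentially just those cells, leaving their neighbours to build and repair the eye vessels. The survivors also lack mCherry, so an eye can lose all its red signal and be scored as avascular while still being perfused. Picking positive embryos confirms only that some cells express the construct.

As a rough illustration, if one treated eye in five became avascular and the rest proliferated normally, the ratio would be 0.2 × 0.5 + 0.8 = 0.9. Blind counting and Gal4-negative controls cannot correct that dilution.

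To measure the full drop, I should use a stable UAS:nitroreductase-mCherry line with uniform endothelial expression, and confirm vessel loss in each eye with an independent marker such as kdrl:EGFP.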